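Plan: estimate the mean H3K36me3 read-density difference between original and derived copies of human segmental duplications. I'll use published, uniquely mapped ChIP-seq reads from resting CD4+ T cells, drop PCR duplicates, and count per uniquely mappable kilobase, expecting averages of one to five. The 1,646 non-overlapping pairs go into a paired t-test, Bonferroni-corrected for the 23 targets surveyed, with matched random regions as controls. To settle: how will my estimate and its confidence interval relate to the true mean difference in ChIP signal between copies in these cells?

With only one to five reads per kilobase, I expect the individual differences to be noisy and heavy-tailed, so I should ask whether a t-test is safe. What needs to be approximately normal is their mean, and 1,646 pairs give plenty of averaging. Pairing also tends to reduce skew. A handful of pairs would have to dominate the variance to spoil this, which is unlikely for a broad, modestly enriched mark and easy to spot among copies with very little mappable sequence. Non-normality would not bias the mean in any case.

Next I wonder whether read processing distorts the difference. Similar copies lose many reads to ambiguous mapping, but dividing by uniquely mappable length compensates, provided mappability uses the same read length and alignment rules. Sequencing errors or donor variants can move a read to the wrong copy, but they must match the other copy at the distinguishing bases. As a rough illustration, swapping 2% of reads each way would shrink the difference by only 4%. Duplicate removal costs almost nothing, since a few reads spread over about 2,000 strand-specific start positions rarely coincide by chance.

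Finally, non-overlapping pairs can still share a transcribed domain, making their differences correlated. That would narrow the interval without shifting the estimate. It would take extensive clustering to matter greatly, and with pairs spread around the genome I expect a modest effect, which resampling by genomic block would show.

I therefore expect an approximately unbiased estimate of the mean difference in ChIP signal over the uniquely mappable parts of these copies, with a 95% interval that has close to its nominal coverage. The interval will be the mean difference plus or minus about 0.048 times the standard deviation of the differences, or about 0.076 times for Bonferroni coverage across 23 targets. The plan is sound as it stands.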